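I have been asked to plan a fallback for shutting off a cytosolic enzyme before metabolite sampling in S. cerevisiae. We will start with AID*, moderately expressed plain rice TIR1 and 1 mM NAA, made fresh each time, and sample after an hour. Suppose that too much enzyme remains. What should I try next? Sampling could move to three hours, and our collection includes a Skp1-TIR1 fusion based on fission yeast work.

Stale auxin would be the usual suspect, but ours will be fresh. What gives me pause is reaching for an upgrade whose credentials come from another organism. A sensible design can help one host and hinder another, so I need to know its behaviour in ours.

I might expect tethered Skp1 to assemble the ligase better and finish the job. More likely I would spend a strain construction to get more residual enzyme, then blame the target.

In budding yeast, for no known reason, the fusion degrades reporters more slowly. Plain TIR1 needs about two hours for near-complete cytosolic depletion, and the fusion leaves a little even at three. I will therefore keep plain TIR1, add NAA in early log phase, and blot every half hour for three hours to choose a later sampling time. I would switch to the fusion only if plain TIR1's uninduced loss, around 30% for reporters, proved unacceptable.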